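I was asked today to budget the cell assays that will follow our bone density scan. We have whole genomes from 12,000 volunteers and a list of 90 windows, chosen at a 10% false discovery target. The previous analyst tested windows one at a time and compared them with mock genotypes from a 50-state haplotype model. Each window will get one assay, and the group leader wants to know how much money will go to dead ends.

My first thought is nine wasted assays, but that assumes the target was met. These mock genotypes are hidden Markov model knockoffs, and the scores are marginal p-values. That pairing can exceed its target, even for common variants. If the knockoffs capture too little correlation with causal sites, null windows would win too easily. I have no factor to correct the nine by, so I should rerun the scan.

First I will cluster tightly linked variants and interpret each cluster as a unit. Taking variants in turn, I will regress each dosage on nearby correlated variants outside its cluster and their existing knockoffs, then add permuted residuals to the fitted values. I will build five of these sequential knockoff sets jointly, which steadies selection and lowers the minimum number of discoveries from ten to two.

Real and knockoff windows will get the same score, T = −log10(p). I need ancestry principal components in every test, because knockoffs alone leave stratification in place. A window's margin is its top score minus the median of the others. With R real winners and K knockoff winners at margins of at least t, I will keep real winners at the smallest t giving (1 + K)/(5 × max(1, R)) ≤ 0.10.

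The budget depends most on checking this generator with this score, since the evidence for it is narrow. I will confirm that correlations between clusters survive swapping one variant for its knockoff. Then I will simulate hundreds of traits with known causal variants and realistic effects on our genotypes, run everything, and average the fraction of selections containing no causal variant, counting empty runs as zero. Shuffling bone density would miss the problem, because no signal would remain to leak. I will also try several distance tolerances, since a false window may sit beside a true locus.

If calibration holds, I will budget for roughly a tenth of the new list being false. Otherwise, I will use the simulated rate and label it as such.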